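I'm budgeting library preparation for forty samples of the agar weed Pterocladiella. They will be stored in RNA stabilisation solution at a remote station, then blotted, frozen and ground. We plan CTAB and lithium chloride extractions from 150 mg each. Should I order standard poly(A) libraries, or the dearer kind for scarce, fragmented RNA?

That choice treats RNA quality as fixed, although it partly depends on a long extraction you haven't yet run. Unless a tissue has contaminants that justify them, additional hours and transfers probably only reduce what survives.

Your protocol mainly benefits phenolic-rich brown seaweeds. Used on an agar-producing red, it could leave you paying forty times over to rescue RNA that needn't have been scarce.

Agar alone doesn't call for CTAB. From directly frozen agar producers, rapid guanidine lysis and silica binding recover roughly fourfold more or better, usually with greater integrity. I suspect this carries over, but preservative salts could change things. Store some spare fronds in the same solution, blot them well, and make one powder. Extract three portions with a standard guanidine plant column kit and three with CTAB. If the columns meet the library's input requirement with a 28S/18S ratio of at least 1.0, use them throughout and order standard libraries.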